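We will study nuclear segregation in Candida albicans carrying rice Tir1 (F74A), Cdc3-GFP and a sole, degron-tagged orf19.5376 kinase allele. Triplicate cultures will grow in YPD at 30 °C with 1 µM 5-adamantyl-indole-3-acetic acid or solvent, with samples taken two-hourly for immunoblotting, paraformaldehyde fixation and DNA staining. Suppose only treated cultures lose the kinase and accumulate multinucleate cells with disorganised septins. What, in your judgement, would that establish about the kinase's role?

My first question is whether the analogue itself could disturb budding or septins, since the solvent control differs in both drug exposure and kinase level. Natural auxin can affect fungal growth and morphology, but generally at tens to hundreds of micromolar or more. The F74A receptor allows this bulky analogue to work at far lower doses. At 1 µM, it would need a potent, unrelated activity to produce multinucleate cells with disordered septins, which I think unlikely. Treating an untagged Tir1 strain would confirm that, but its absence doesn't overturn the reading. The normal solvent cultures also show that the tags and fixation are not sufficient to cause the defects.

Next I wonder how directly the kinase acts on nuclei. Septins organise the bud neck, support cytokinesis and help position the spindle. If they fail while nuclear cycles continue, nuclei will accumulate even with an intact chromosome segregation apparatus. That is a very plausible route here, and two-hourly samples, spaced more than a typical cell cycle apart, may not resolve which defect comes first.

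I would take the result as good evidence that the kinase is required, under these conditions, for normal septin organisation and for coordinating nuclear division with cell division so that each cell receives one nucleus. It would not establish that the kinase acts directly on the segregation machinery or phosphorylates septins, since depletion removes the whole protein. My favoured explanation would be a bud-neck or cytokinesis defect with secondary accumulation of nuclei, which live imaging of septins and nuclei could test.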